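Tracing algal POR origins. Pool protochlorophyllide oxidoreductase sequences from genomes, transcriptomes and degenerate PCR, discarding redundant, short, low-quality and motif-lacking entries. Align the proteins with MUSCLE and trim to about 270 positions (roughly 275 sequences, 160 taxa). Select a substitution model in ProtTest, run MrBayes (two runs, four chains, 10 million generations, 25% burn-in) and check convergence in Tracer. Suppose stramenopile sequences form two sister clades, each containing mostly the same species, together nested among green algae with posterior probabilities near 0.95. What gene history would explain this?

The simplest history is one transfer followed by one duplication. An ancestor of these stramenopiles acquired a POR gene from a green alga, the gene duplicated before the sampled species diverged, and most descendants kept both copies.

The evidence for transfer is where the sequences sit. Stramenopile plastids descend from a red alga, so a POR inherited with the plastid should group with red algal sequences. Nesting among greens points to a green donor, and if no red-type copy is present, the newcomer presumably replaced it. The tree cannot say whether the gene came from prey, a transient endosymbiont or an intermediate lineage.

The evidence for duplication is that the same species appear twice. Speciation would divide the species between the clades, whereas an ancestral duplication puts them in both, with each clade roughly repeating the species tree. Because the clades are sisters, one acquisition is enough. Separate transfers would usually attach at different points among the greens. Species found in only one clade have either lost a copy or had it missed, which happens easily with transcriptomes and degenerate PCR.

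Could green algal contamination of the source cultures mimic this? Contaminants would appear as scattered sequences, each very close to its green source. They would hardly produce two coherent clades spanning the same stramenopile species, so that explanation can be set aside.

With about 270 positions, posterior probabilities near 0.95 give reasonable support for the broad placement, though probably too little resolution to name the exact donor. The duplication is the firmer inference, since the repeated species membership also supports it. The two clades are best read as paralogues of a single POR gene of green algal origin.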